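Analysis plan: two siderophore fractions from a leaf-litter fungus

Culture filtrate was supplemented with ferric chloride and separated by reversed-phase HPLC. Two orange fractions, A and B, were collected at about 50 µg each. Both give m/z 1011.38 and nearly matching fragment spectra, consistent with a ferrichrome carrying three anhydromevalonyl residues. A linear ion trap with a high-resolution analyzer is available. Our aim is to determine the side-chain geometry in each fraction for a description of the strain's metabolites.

Both fractions were fragmented with iron bound, a state in which cis and trans isomers look alike. Their agreement therefore does not show shared geometry, and we will compare the free ligands.

A pilot portion of each will receive excess aqueous 8-hydroxyquinoline at 60 °C for 30 minutes, followed by five chloroform washes and C18 desalting of the aqueous layer. The resulting [M+H]⁺ ion, m/z 958.47, will be dissociated at 35% normalized collision energy and at bracketing values.

Each fraction will be scored independently. A trans call requires pronounced elimination of internal hydroxyornithine (130.074 Da), leaving the triply acylated ion at 828.399, within a rich spectrum that includes 716.35. A cis call requires a simple spectrum led by serial 112.052 Da acyl losses at 846.42, 734.37 and 622.32. We will use a resolving power near 100,000 so that acyl-plus-water loss, at 828.410, is not scored as trans.

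Calls will be reported as MS/MS assignments. These criteria have little validation, and none for mixed-geometry molecules, so intermediate fractions will remain unassigned pending standards.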